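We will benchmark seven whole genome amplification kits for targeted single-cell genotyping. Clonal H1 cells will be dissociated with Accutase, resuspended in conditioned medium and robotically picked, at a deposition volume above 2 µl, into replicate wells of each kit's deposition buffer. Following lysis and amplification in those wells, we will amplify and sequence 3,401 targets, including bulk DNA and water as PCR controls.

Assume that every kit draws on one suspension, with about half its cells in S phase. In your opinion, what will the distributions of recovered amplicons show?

The detail that stands out is that these cells, although clonal, will not supply equal amounts of template. A G1 cell has two copies of each autosomal target, a G2 cell has four, and an S-phase cell has two or four depending on whether that locus has replicated. Each extra copy is another chance to escape dropout.

The effect can be appreciable. As a rough illustration, if each copy independently has a 40% chance of recovery, two copies yield 64% of targets and four yield 87%, or about 2,200 versus 2,950 amplicons. At 80% per copy, the gap shrinks to 96% versus nearly 100%. Because S-phase cells span the whole interval, I would expect a broad distribution, possibly with a shoulder of high-recovery cells, more than two clean peaks.

For this to distort the comparison, however, kits would have to receive different mixtures of cell-cycle stages. They all draw on one suspension, so with reasonable replication the cell cycle adds scatter without systematically giving any kit better cells. Only closely matched kits will be hard to separate.

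The distributions should therefore be shifted relative to one another according to how well each kit performs under your picking conditions, with considerable spread within kits and probably a few failed wells near zero. Bulk DNA should approach the panel's ceiling, and water should give almost nothing. Comparing medians and failure rates at matched read depth will give a usable ranking.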